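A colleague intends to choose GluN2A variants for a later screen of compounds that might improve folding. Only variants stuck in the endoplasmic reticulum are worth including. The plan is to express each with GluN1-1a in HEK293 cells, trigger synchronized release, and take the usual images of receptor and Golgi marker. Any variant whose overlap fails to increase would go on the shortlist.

This rule could fill the screen with variants that need no rescue. Normal GluN1/GluN2A gets to the HEK293 surface in roughly an hour without visibly gathering in the Golgi, so overlap misses its export. Because not every lab sees the same pattern, first follow wild-type Golgi and surface signals over that hour, using GluN1/GluN3A as the positive control for Golgi accumulation. Then stain an extracellular tag on unpermeabilized cells 60 minutes after release and divide by total receptor fluorescence. Build the shortlist from variants that fall clearly below wild type.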